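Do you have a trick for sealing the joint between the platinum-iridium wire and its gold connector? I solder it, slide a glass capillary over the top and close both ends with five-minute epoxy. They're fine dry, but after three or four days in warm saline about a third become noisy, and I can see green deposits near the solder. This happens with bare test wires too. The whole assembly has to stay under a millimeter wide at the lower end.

Change the epoxy and fill the whole capillary, so there is no air space around the joint. Five-minute epoxy absorbs water and lets go of glass and metal in warm saline. Once salt reaches the solder, the mixed metals form a galvanic cell, which gives you the noise. The green is almost certainly copper corrosion from the brass under the gold plating, often helped along by flux residue.

After soldering, scrub off the flux with isopropanol, rinse with deionized water, and dry for an hour at 60 °C. Use rosin flux if it will wet the wire, since acid flux residues are very corrosive. Then use a thin, slow-curing epoxy such as EPO-TEK 301. Degas it, draw it up through the clean capillary with gentle suction until it covers the joint, and give it the full heat cure on the data sheet. Do all this before adding any enzyme or coating.

Keep the joint as far up as you can, ideally above the liquid, with at least 5 to 10 mm of potted wire below it. Only the wire then has to pass through the lower end, so a 0.5 to 0.8 mm capillary will do. If the wire is Teflon-coated, water can creep both over and under the coating, because epoxy won't bond to it. Strip it so that several millimeters of bare metal are embedded below the joint, or treat the coating with a fluoropolymer etchant as well. Seal the connector end too, since condensation gets in from above.

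If you still get failures, melt a soft glass capillary directly onto the bare wire at the lower end and pot the joint behind it. Spot welding removes the solder and flux, but still needs a dry joint.

Soak about ten assemblies in saline at 37 °C for a week, checking background current daily. A rising current usually reveals a leak before anything turns green.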